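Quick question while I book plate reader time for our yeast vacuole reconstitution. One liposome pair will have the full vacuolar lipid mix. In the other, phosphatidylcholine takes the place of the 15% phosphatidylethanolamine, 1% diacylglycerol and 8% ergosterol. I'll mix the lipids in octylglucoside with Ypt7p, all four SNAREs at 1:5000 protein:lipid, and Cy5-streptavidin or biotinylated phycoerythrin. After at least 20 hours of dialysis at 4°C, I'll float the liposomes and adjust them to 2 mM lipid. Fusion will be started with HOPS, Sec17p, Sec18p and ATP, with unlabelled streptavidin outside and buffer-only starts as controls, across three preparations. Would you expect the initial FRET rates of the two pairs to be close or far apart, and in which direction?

I start from what produces the FRET: the two lumens must join, since outside streptavidin blocks signal from leaked probe. Both pairs should tether through Ypt7p and HOPS and form trans-SNARE complexes. Merging the bilayers, though, requires sharply curved intermediates, which the small headgroups of phosphatidylethanolamine, diacylglycerol and ergosterol favour. Phosphatidylcholine stabilises flat bilayers. Very high SNARE densities can partly overcome that barrier, but at 1:5000 I would expect strong dependence on those lipids.

I do wonder whether the recipe could change protein incorporation or orientation, since matching lipid at 2 mM doesn't match accessible SNAREs. To mimic a near-complete block, however, I would probably need a severalfold loss of usable protein. Both mixes undergo the same slow detergent removal, and phosphatidylcholine-rich membranes readily accept these membrane anchors. A modest difference could alter the ratio, but is unlikely to create or reverse the gap.

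I expect the rates to be far apart, with the full vacuolar mix much faster, roughly tenfold or more. The substituted pair will probably sit near its buffer-only control, so I would read frequently at first to capture the fast pair, then continue for 30 to 60 minutes to detect any slow rise.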